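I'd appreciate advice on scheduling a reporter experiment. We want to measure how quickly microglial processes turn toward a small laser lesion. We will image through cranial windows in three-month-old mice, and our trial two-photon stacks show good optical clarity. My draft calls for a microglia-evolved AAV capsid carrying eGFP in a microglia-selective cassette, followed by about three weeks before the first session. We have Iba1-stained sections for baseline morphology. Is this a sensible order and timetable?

Movies like these arise when a vector spreads through brain tissue, enters microglia among many other cell types, and produces enough fluorophore to reveal fine processes at depth. That takes both targeting and time, and your draft allows for each.

A specialized capsid and a long wait can be wasted effort when the cells are neonatal mouse microglia, isolated by shake-off and maintained in serum. There, off-the-shelf AAV-DJ with a single-stranded CBh cassette gives low, even expression in two days at 5 × 10^4 genomes per cell. Success differs between laboratories, so anyone using such cultures should test it first. Your cells sit beneath a cranial window in a living adult, so that recipe gives you no grounds to change course.

Order the evolved capsid and keep the three weeks. Inject a small pilot group, confirm that processes are visible, and stain for Iba1 to see which cells are labeled. Compare their morphology with that in uninjected tissue. If labeling is selective and the cells remain ramified, proceed to the lesions.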